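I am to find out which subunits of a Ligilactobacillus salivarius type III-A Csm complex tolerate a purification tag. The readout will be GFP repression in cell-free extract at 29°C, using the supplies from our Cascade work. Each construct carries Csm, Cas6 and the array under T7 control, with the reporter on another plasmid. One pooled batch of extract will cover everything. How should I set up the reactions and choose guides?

Variation between extracts would be the usual worry, but a single pooled batch takes care of that.

What I still have to decide is when a machine that must be built in the tube should meet its target. Building it first sounds harmless. Yet in a reaction that is never fed, waiting also changes the mixture in which the test takes place, and a delay that helps one machine needn't help another. A negative result can then belong to the schedule.

Here I would be tempted to borrow the three-hour head start that strengthens Cascade repression. With these Csm complexes, it can erase repression altogether. Nobody knows why. Csm may struggle to keep up with new transcripts in aging extract, but that is untested. I could end up discarding perfectly good tagged constructs, or rebuilding a parent plasmid that had nothing wrong with it.

So all the plasmids will go in at time zero: 1 nM Csm construct, 0.5 nM reporter and 0.2 nM T7 polymerase plasmid, with 0.5 mM IPTG. I'll read immediately and for 16 hours, subtract the mix-only blank, and divide each endpoint by its nontargeting control. An active complex may also show nothing at a late site, although the evidence there is thin. I'll therefore try several guides early in the GFP transcript with the untagged complex, and carry the best into the tagged versions, again adding everything together.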